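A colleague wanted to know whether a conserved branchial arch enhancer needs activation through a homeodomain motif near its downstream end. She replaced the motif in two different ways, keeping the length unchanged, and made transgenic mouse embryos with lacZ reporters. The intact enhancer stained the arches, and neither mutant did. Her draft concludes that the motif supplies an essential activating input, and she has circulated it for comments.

The conclusion needs another construct. Her two replacements make an accidentally created binding site unlikely, but both might damage a local protein complex in a way that shuts down the entire enhancer. The enhancer could still work with that region gone.

She should truncate from the downstream end past the motif, preferably at two nested endpoints. Excising only the motif could repeat the damage. Alongside the intact enhancer, she should score stained embryos out of all transgenics, noting pattern and strength.

If truncation also weakens staining, activating input is supported, though adjacent sites were lost too. If staining persists, "essential" has to go. She should then invert about 50–80 bp around the motif in both intact and mutant enhancers, repeating with different breakpoints. Expression from both would favor local disruption. Such rescue has little precedent, and its mechanism is inferred.

She should not discard the activator yet, particularly if inversion fails to rescue. Truncation might have removed an opposing repressor with it. Mutating adjacent sites, alone and with her replacement, tests this: stronger or recovered staining points to repression.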